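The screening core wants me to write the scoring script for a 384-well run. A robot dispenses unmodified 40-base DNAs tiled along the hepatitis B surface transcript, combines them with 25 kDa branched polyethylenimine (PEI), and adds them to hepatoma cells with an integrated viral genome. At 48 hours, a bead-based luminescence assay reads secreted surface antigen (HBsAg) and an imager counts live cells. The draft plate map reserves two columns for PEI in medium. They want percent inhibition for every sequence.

Normally I would set the vehicle columns to zero inhibition and discard toxic wells, but that could make nearly this whole library look active. Branched PEI carrying short DNA can reduce secreted HBsAg by around half without targeting or killing anything. Empty PEI does not, and neither does free DNA or PEI loaded with plasmid. Reading by luminescence changes nothing, because there really is less antigen in the medium. An unchanged e antigen readout would not establish specificity either.

So I will ask for a new plate map. Each plate needs several non-targeting 40-mers, identical to the library in strandedness and chemistry, dispensed at the same dose and PEI-to-DNA mass ratio. My script will compute 100 × (1 − T/C), where T is the blank-corrected test signal and C is the corresponding average of those controls. That assumes multiplying effects, so I will keep untreated wells and export both signals against them. Those wells will also show how large the background is here, which matters because the supporting evidence is narrow.

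Hits will then need transcript measurements and a retest in another carrier with confirmed uptake.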